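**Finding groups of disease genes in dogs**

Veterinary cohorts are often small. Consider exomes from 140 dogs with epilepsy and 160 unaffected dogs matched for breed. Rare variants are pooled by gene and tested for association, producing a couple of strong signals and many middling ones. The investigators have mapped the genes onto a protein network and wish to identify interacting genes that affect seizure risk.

The customary step is to carry forward only significant genes. This sacrifices power, because HotNet2 mostly filters its input and rarely recovers omitted genes. Supplying the best 50 or 100 overcorrects, and over half the output may then be noncausal.

Instead, assign a heat of −log p to network genes whose Benjamini–Hochberg q-value is below 0.5, leaving the remainder at zero. Usually fewer than 20 meet this criterion, and the 20 highest-ranked network genes should then be heated regardless. This floor comes from simulation, so check findings by repeating the entire procedure with disease labels permuted within breeds.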